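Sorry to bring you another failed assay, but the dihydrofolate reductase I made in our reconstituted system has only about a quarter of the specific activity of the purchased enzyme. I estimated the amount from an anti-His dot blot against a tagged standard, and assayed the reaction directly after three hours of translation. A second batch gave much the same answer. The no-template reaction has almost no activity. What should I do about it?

My best bet is that the dot blot overestimates your enzyme. I would check these causes in order:

1. Other His-tagged proteins are being counted. Many reconstituted systems contain tagged factors, which the no-template activity control would not reveal. Run a Western of both reactions and quantify only the full-length DHFR band against standards diluted in no-template mix. This also excludes truncated products.

2. Some DHFR is misfolded or aggregated. Spin at 20,000 g for 15 minutes and compare total and supernatant on the same blot. If much pellets, translate at 25 to 30 °C, or add chaperones such as the DnaK system or GroEL/ES.

3. The assays are not comparable. Spike purchased enzyme into no-template mix, and dilute or desalt if it loses activity. Check that it comes from the same species, and measure both enzymes side by side using initial rates.

If the Western leaves a gap, titrate activity with methotrexate, keeping the enzyme well above the inhibition constant and preincubating with NADPH. It binds tightly at one molecule per active site, so the extrapolated endpoint gives the active enzyme concentration. Normal turnover per site means the active fraction is fine. If turnover remains low, sequence the template and try moving the tag.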